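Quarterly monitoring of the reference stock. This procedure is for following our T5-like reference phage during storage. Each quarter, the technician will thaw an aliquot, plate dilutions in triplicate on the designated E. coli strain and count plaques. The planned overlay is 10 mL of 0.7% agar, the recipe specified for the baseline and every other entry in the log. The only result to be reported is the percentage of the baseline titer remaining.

Plaque counts depend on the overlay: this kind of phage reads two- to fourfold lower in conventional agar than in 0.3%, which matters when absolute numbers are wanted.

1. Confirm that host and recipe match the baseline, because a shared proportional shortfall cancels in a ratio.
2. Pour the usual 0.7% agar. Softening it now would raise the count and could conceal storage losses.
3. Divide the new titer by the baseline and multiply by 100. Both come from the same overlay, so report that percentage without adjustment.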